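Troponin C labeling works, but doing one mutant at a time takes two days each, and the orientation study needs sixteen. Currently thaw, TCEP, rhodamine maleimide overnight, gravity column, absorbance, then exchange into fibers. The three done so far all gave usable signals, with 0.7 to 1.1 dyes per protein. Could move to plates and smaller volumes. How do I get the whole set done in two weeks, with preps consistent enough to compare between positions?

Run two parallel batches, but check reduction and shorten the labeling first. Some cysteine dimers resist TCEP, and overnight labeling can put dye on lysines, giving usable signals from the wrong positions. Yours may be fine, but absorbance can't tell. Tubes and spin columns are enough, so I'd skip plates.

- On days 1 and 2, compare all sixteen on nonreducing gels, untreated and after TCEP or 10 mM DTT for 30 minutes. Send the finished three for peptide mapping, and repeat one at the smaller scale to check recovery.
- On days 3 to 6, reduce with whichever gave monomer, desalt thoroughly, and immediately label at identical protein concentration with fivefold dye for two hours at room temperature. Include that reference mutant and cysteine-free troponin C, which should stay nearly unlabeled, and use aliquots of one dye stock.
- Quench together, desalt twice, measure absorbance, and freeze single-use aliquots. Check for free dye on a fluorescent gel and map the new preps.
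- Keep week two for repeats and fiber exchanges, the likely bottleneck.

With dye only on the cysteine, 0.7 to 1.1 is workable because polarization ratios largely cancel labeling differences. Also compare calcium-activated force after exchange for every position.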